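Dye-linked inhibitors are meant to reveal where the enzyme BACE1 sits. However, attaching Alexa647 weakens one inhibitor, possibly by altering its contacts. The probe still stains live cells that overproduce the enzyme, but fails once they are fixed.

In fission yeast, a fluorescent tag on a wall-building enzyme leaves normal cells dividing centrally, yet partly corrects a mutant's misplaced divisions, disguising the defect. Both labels seem innocent in one setting and matter in another.

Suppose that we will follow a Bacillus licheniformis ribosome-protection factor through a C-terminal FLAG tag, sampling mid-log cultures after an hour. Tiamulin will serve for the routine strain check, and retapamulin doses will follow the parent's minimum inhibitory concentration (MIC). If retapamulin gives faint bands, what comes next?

Tiamulin, like the live cells or normal yeast, may be the forgiving test. In Bacillus subtilis, His6 on such a factor can preserve tiamulin resistance while lowering retapamulin resistance eightfold. For our species and tag this is only a suspicion, but an overdose could be masquerading as weak induction.

1. Measure parent, tagged and knockout MICs together on every intended drug. Impairment should appear as a tagged MIC below the parent's.
2. Retain the reporter if it clearly outperforms the knockout, and otherwise redesign the tag.
3. Repeat the blot, with growth curves, across doses chosen from the tagged strain's MICs.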